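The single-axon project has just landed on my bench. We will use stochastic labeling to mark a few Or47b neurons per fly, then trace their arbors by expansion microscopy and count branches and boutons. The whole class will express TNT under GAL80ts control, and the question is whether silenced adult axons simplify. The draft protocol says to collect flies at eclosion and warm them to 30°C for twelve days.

That draft worries me, because abundant TNT can itself damage young axons. I might count beads as boutons and lost branches as pruning, while inactive-toxin controls would look perfectly healthy. Temperature sets my dose, so I'll let the adults reach eight days old at 17°C and allow just four days at 27.5°C. I can't assume this suits Or47b. I'll first check coded membrane-label images for degeneration and image downstream odor responses to establish silencing. If axons still look injured, I'll try older flies or a cooler, shorter shift.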